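Can a gentle stimulus hide a sensitivity? Apparently it can in flies, where weak electrical pulses given first can keep stronger ones from causing seizures, perhaps by using up synaptic vesicles. I take from this that a failure to respond may reflect what the subject has already been through.

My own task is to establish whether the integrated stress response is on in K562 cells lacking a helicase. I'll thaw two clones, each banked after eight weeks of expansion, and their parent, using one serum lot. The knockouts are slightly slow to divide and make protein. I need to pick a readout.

These cells have been through something too, with eight weeks of mild impairment in place of the weak pulses. Adaptation may have blunted their markers enough for me to miss real activation. Unlike the pulses, those weeks can't be skipped with these clones.

Sustained, slight activation can leave phospho-eIF2α, CHOP and ATF4 target transcripts looking parental, even in assays that detect thapsigargin easily. I'll follow ATF4 translation instead, with its upstream open reading frames controlling a red protein, and GFP on a matching promoter for normalization. After four days of independent flow measurements, I'll claim activation only if red/GFP is reproducibly higher in both clones, and is lowered both by genetic rescue and by 24 hours of the inhibitor ISRIB at 500 nM.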